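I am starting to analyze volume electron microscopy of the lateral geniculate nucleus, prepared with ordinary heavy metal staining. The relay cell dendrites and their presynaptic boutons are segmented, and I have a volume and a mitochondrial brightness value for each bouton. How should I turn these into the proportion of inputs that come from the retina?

Those measurements only identify candidates, because interneuron dendritic terminals (F2 boutons) can also be large with pale mitochondria. Inspect every pale or ambiguous bouton, however small. Classify it as F2 if it also receives a synapse or arises from a dendrite with presynaptic sites. Accept it if it instead leads to an axon with consistently pale mitochondria. With R accepted, U unresolved and N total boutons, report a putative retinal share of R/N to (R+U)/N. Labs differ on this resemblance, so check it by scoring your confirmed interneuron terminals blind.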